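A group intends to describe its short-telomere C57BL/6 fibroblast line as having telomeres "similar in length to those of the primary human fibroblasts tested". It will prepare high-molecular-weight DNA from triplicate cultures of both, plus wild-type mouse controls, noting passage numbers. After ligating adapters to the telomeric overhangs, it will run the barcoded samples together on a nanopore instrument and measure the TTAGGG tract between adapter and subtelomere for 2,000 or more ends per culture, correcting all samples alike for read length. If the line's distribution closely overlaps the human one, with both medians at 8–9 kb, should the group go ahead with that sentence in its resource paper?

Medians of 8–9 kb are plausible for primary human fibroblasts and far below the tens of kilobases typical of C57BL/6 mice. The main question is whether the method could make a longer mouse distribution look human.

Could fragmentation or a preference for short molecules impose a common ceiling? A read must span the whole tract to be counted, so long telomeres are at a disadvantage, and an identical correction need not remove that bias completely. However, the DNA is of high molecular weight, the samples share a run, and wild-type mouse cultures pass through the same procedure. A ceiling near 9 kb would be obvious in those controls, so the design already covers that risk.

Might the reads measure something other than complete telomeres? Ligation to the overhang marks the natural chromosome end, and the subtelomere marks the inner boundary. Together they exclude interstitial repeats and broken fragments. Measuring the repeat tract itself also avoids the differing amounts of subtelomeric DNA that complicate comparisons between species by restriction fragment length.

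Is the sampling adequate? Two thousand ends per culture describe each distribution well, and triplicates show variation between cultures. Matching medians alone could hide very different tails, but the stated outcome includes close overlap of the distributions themselves.

What about the dependence of human telomere length on donor and time in culture? That would matter for a statement about human cells generally. This sentence refers only to the fibroblasts tested, and their passage numbers are recorded, as are those of the mouse line. Nor does it claim that the two behave alike in telomerase regulation, end protection or senescence, which would require other experiments. It describes length, the quantity directly measured, and the word "similar" asks no more of the data than close overlap provides. A second technique would bring its own calibration problems without resolving any outstanding doubt.

Given that result, the group should use the sentence as written.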